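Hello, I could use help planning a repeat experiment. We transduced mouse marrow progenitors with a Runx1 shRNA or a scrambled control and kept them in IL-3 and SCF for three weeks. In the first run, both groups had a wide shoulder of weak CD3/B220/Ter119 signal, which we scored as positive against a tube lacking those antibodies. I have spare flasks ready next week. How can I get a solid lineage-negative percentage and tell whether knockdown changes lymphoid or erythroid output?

That shoulder may well be mast cells. They take over these cultures by three to four weeks and hold on to antibodies regardless of specificity, apparently through their granules. Your omission control contains no lineage antibody to stick, so it puts the threshold too low.

For each construct, repeat your two tubes and add a third with the entire panel, substituting isotype controls for the three lineage antibodies at matching fluorochrome and concentration. Draw the threshold above the shoulder in this third tube. That is the essential change, even if you cannot get heparin.

If you can, incubate all three tubes with heparin and Fc block first. Choose the smallest dose that pulls isotype staining close to the omission control and leaves fresh marrow positives bright. Those positives must still clear your threshold.

This explanation rests on qualitative evidence, so add FcεRIα in its own channel and run an untreated isotype tube. The shoulder should be largely FcεRIα-positive and shrink with heparin. If not, examine viability, antibody amounts and compensation. Finally, report FcεRIα-positive and FcεRIα-negative lineage-negative cells separately.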